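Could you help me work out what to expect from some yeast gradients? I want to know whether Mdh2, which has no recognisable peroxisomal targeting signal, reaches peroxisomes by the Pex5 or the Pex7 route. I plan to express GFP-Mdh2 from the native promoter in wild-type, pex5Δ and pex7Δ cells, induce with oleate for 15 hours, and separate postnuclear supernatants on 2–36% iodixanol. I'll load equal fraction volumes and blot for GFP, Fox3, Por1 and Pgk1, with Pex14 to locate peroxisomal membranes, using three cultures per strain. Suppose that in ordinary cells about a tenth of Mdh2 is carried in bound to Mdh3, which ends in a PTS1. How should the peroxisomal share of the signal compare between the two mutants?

Since Mdh2 rides on Mdh3, its import should follow Mdh3's receptor, Pex5. The tag could mislead you if it supplied a targeting signal or disrupted that binding. However, GFP has no functional peroxisomal signal and ordinarily stays cytosolic in yeast, so a new route is unlikely. Disrupted binding would be apparent as a missing peak in your wild type.

The other concern is that peroxisomes in pex5Δ lack most matrix proteins and may band at lower density, closer to mitochondria or the cytosolic tail. Your markers cover this, because Pex14 locates the membranes in each strain, while Por1 and Pgk1 reveal overlap. Compare the Pex14-positive fractions rather than fixed fraction numbers, and judge GFP against the Pgk1 carry-over.

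You should see a clearly larger peroxisomal share in pex7Δ than in pex5Δ. In pex7Δ it should be near the wild-type level, roughly a tenth of the total or somewhat less after leakage during preparation. In pex5Δ it should fall to background. Fox3 should do the reverse, becoming cytosolic in pex7Δ while remaining largely with Pex14 in pex5Δ. That pattern would establish the Pex5 route, although demonstrating that Mdh3 is the carrier would take an mdh3Δ strain.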